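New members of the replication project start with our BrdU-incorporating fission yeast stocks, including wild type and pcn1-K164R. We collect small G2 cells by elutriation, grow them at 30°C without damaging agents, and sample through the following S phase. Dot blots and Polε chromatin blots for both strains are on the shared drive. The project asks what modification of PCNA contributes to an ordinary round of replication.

1. **Add rad18Δ, pli1Δ and rad18Δ K164R before interpreting those blots.** This matters most, because the two-strain comparison exaggerates the role of modification. Cells without the ubiquitin ligase Rad18 lack K164R's marked bulk slowdown. Cells without Rad18 or the SUMO ligase Pli1 lack its drop in bound Polε. The substituted protein is probably partly defective, for unknown reasons.

2. **Time entry and progression separately.** A late start can otherwise pass for slow synthesis.

3. **Assign each phenotype individually.** It belongs to ubiquitylation only if rad18Δ and K164R both show it and combining them adds nothing. Slightly delayed entry should qualify. Record defects confined to K164R as allele effects, and continue with rad18Δ.

4. **Calculate global progress, G.** Divide each BrdU dot-blot signal by the signal once replication is complete. This lets you match strains by how much DNA they have copied.

5. **Sequence BrdU immunoprecipitates.** For bins of about 300 bp, enrichment E is depth-normalised counts over unreplicated input. The local replicated fraction is E × G divided by that bin's fully replicated E. Multiplying by G restores the scale lost in sequencing.

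6. **Fit a cumulative normal curve against G for each bin.** Compare strains at G = 0.25, 0.5 and 0.75. Expect rad18Δ to lag in late regions between origins, which bulk measurements can hide, while early origins stay on schedule.

7. **Check origin usage in hydroxyurea.** Altered firing could also change local timing.

8. **Seek independent support.** Look for reduced chromatin-bound PCNA late in S phase and increased labelled gap filling. Blot for ubiquitylation using denaturing extracts, because native preparations lose it.

9. **Limit your claims.** Other groups report mixed results, so verify the pattern in independent isolates. Single deletions leave redundant or other modifications open, and PCNA retention helping Polδ complete Okazaki fragments remains a model.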